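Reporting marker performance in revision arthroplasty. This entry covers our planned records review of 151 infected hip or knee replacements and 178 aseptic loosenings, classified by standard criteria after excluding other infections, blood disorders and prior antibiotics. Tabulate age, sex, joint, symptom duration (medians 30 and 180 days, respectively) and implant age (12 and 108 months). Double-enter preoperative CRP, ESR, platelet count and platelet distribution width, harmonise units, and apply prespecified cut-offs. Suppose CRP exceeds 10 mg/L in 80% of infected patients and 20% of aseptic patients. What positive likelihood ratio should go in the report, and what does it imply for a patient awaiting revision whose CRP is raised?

The calculation needs sensitivity divided by the false-positive rate, which is 0.80 over 0.20. Before using it, I want to consider whether the groups' different timing could have produced that contrast.

The infected implants are younger, and surgery itself raises CRP. However, postoperative CRP usually settles within about three to eight weeks, while the median infected implant is 12 months old. To explain a 60-point gap, surgery would have to be keeping CRP raised in well over half the infected group, which that median makes implausible. Even if a fifth were recent operations and all had raised CRP, removing them would leave a sensitivity of 75% and a ratio of 3.75.

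Symptoms are also fresher in the infected group, at 30 against 180 days. That largely reflects how these conditions present, with infection declaring itself sooner and loosening developing slowly. Aseptic loosening doesn't usually have an early systemic inflammatory phase that later sampling would miss. Indolent infections can have a normal CRP, so sensitivity may be lower in a mainly chronic population, but even 60% would give a ratio of 3 at the same specificity. That affects how widely I apply the figure without undermining it here.

I would report a positive likelihood ratio of 4.0, with an approximate 95% confidence interval of 3.0 to 5.4. For a comparable patient awaiting revision, without other infection, a blood disorder or prior antibiotics, CRP above 10 mg/L multiplies the odds of joint infection by four. At this cohort's 46% prevalence, the probability rises to about 77%. From a pretest probability of 20% it rises to 50%, and from 10% to about 31%. That is moderate evidence, enough to justify aspiration for cell count and culture, but insufficient to diagnose infection alone.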